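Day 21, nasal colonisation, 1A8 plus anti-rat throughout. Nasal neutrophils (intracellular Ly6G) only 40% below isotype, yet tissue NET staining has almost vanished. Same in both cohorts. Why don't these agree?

They needn't agree, because a total count can hide the loss of the neutrophils that make most of the NETs. With the same result in two cohorts, my best bet is a real change in which cells remain. I'd consider these explanations, in order:

- You have mainly removed the Siglec-F-positive neutrophils. These form NETs more readily, and weeks of this regimen can keep them suppressed while many Siglec-F-negative cells persist. The pattern doesn't hold everywhere, so check it in your mice.
- The remaining neutrophils are young and short-lived. Prolonged depletion drives marrow output, so the nose can be stocked with new arrivals that make NETs poorly or are cleared before doing so. Compare CD101, CXCR2 and nuclear shape with isotype controls. Lower CD101 and more band forms would support this.
- The two assays sample different compartments. Nasal digests include blood and often marrow from adjacent bone, whereas NETs concentrate in the mucosa and lumen. Depletion there could be well above 40%. Inject labelled anti-CD45 intravenously three minutes before euthanasia to exclude circulating cells, dissect mucosa away from bone, and count lavage separately.
- The NET readout is affected by treatment. If scoring requires Ly6G colocalisation, injected 1A8 can mask it, and anti-rat or anti-mouse secondaries can detect the injected antibodies. Use citrullinated H3, MPO and DNA with non-rodent primaries and secondary-only controls.
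- The stimulus has changed. Check colony counts, since a lower bacterial burden could reduce NETs, although depletion would usually leave it unchanged or higher.

First split your nasal CD11b-positive, intracellular Ly6G-positive cells by Siglec-F, using existing files if you stained it, and compare each subset's absolute count with isotype. Next time, use a fluorescence-minus-one control and add days 7 and 14.

If both fell equally, use the blocks you already have. Stain matched levels for S100A9 or MPO alongside citrullinated H3, count intact cells with neutrophil nuclei, and express NET area per neutrophil, scoring lumen and mucosa separately. If neutrophils are nearly absent where the controls have NETs, location explains it. If they are plentiful but NET-negative, altered function is more likely.

In that case, sort equal numbers from each group without using Ly6G and stimulate for three to four hours with your organism, using ionomycin as a positive control. If that is inconclusive, sample around day 3 to 7, when depletion should be deeper. For now, describe the model as partial depletion with reduced NET staining. Report each subset separately, since an unchanged outcome cannot exclude a role for one that persisted.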